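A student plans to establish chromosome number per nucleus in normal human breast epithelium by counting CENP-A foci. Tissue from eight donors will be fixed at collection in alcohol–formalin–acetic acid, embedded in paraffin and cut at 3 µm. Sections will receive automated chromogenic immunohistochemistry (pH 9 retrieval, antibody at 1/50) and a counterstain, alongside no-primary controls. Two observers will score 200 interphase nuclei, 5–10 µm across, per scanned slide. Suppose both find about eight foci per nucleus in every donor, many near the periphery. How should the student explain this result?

The sections are 3 µm thick, but the nuclei are 5–10 µm across, so each scored profile is only a slice of a nucleus. Most of its centromeres lie in neighbouring sections.

For a roughly spherical nucleus, the average fraction captured is the section thickness divided by the sum of thickness and nuclear diameter. That is about 23–38% here, or roughly 11–17 of the 46 centromeres. Counts will fall further because interphase centromeres cluster, often at the nuclear periphery and around nucleoli. Chromogenic deposits also merge when they are close together or overlap in depth, and weak ones can be lost against the counterstain. Together, these effects can readily bring the count down to about eight.

Agreement between observers and donors shows that the measurement is reproducible, but every slide shares the same undercount. The no-primary controls check background staining and cannot reveal missing centromeres.

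The student should therefore report about eight resolvable CENP-A foci per nuclear profile, a result compatible with normal diploid cells. It is neither a chromosome count nor evidence of chromosome loss. The peripheral foci fit normal centromere organisation, although eight spots do not imply eight clusters in the whole nucleus.

Confocal immunofluorescence through intact nuclei in thick sections would get closer to 46, though clustering would still lower the count. Establishing chromosome number itself calls for metaphase spreads from briefly cultured epithelial cells.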